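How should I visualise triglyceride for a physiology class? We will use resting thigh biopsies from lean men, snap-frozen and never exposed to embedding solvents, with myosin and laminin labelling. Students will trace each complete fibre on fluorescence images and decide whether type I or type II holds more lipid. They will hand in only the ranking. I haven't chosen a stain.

The usual fear is that processing will dissolve the fat, but your frozen tissue avoids the solvents responsible.

A subtler issue with lipid images is that a dye can represent some parts of a cell better than others, which misleads when those parts are compared. Oil Red O, for instance, shifts apparent lipid towards the fibre edge, possibly through membrane staining and hidden droplets. Regional claims made with it need BODIPY 493/503 or electron microscopy.

Your students, however, will rank entire fibres. The shift may well be present, but the two dyes put fibre types in the same order despite giving different absolute values. Ordinary Oil Red O will do. Stain fixed cryosections, keep exposure and threshold uniform, and have students average percentage stained area over at least 13 fibres of each type.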